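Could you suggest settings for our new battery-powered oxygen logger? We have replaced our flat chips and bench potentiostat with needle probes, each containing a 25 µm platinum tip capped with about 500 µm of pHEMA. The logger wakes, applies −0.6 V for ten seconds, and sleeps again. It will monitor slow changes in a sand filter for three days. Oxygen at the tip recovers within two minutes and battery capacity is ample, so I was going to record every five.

Let the total number of pulses decide the setting. Your needles still put pulsed platinum beneath thick pHEMA, where frequent readings can inflate the current despite complete oxygen recovery. Five-minute logging means 864 pulses, which could produce a large false rise. A rough guide is 0.1% per pulse, but it is weakly supported and may not transfer to your tip, voltage or pulse length.

1. Put at least six probes in air-saturated, protein-free buffer at a fixed temperature. For three days, read half at your preferred interval and half hourly.

2. Average the end of each pulse and fit its magnitude against time. Calculate the percentage gain per pulse as k = 100 × slope × interval / starting magnitude.

3. If both groups give similar values, use an interval of at least k × 4,320 minutes / allowed percentage drift. For example, k = 0.1 and a 5% allowance call for about 90 minutes. If they disagree, test the longer interval directly.

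4. Compare air-saturated readings before and after deployment. A gain points to pulsing and a loss to fouling, although the two can cancel.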